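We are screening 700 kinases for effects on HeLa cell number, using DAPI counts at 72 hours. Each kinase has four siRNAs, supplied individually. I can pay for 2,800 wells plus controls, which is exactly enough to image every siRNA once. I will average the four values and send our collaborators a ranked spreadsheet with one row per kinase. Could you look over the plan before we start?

Your spreadsheet has one row per kinase, yet you are paying for four separate measurements, leaving nothing for repeats or confirmation. A single well containing all four siRNAs can give a score as reproducible as their average.

Make equal mixtures at 20 nM total and transfect them on two separate days. That costs 1,400 wells. On each plate, take log2(count + 1), subtract the library wells' median and divide by 1.4826 times their median absolute deviation. This works provided most kinases have little effect. Rank the mean of the two scores.

Pooling has not come out ahead in every lab, so check it early. For example, run 60 of the kinases as duplicate singles too, using 480 wells, and build a reference from four independent siRNAs from another vendor, using 240. Correlate both formats with that reference and bootstrap over genes. A check this small reveals only large differences, but stay with pools unless singles clearly win.

Give the last 680 wells to new, individually tested sequences against your best candidates. Off-target effects recur with the same reagents, so another repeat could not expose them.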